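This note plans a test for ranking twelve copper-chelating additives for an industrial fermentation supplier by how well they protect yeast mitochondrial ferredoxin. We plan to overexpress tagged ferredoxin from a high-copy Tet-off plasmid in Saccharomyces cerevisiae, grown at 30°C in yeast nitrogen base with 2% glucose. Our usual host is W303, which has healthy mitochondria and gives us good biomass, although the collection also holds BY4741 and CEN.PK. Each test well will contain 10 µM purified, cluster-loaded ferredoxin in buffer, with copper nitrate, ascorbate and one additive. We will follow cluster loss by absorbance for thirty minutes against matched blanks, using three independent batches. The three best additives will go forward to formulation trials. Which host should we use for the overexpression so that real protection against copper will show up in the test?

My first inclination is W303, but I should check whether the host could hide protection. Yeast strains differ in copper tolerance, partly through CUP1 copy number, and that would matter if I were challenging cells. Here copper meets purified protein in buffer, so cellular uptake and metallothionein buffering have been left behind.

Could the host compromise the starting material? Glucose represses respiration, and heavy overexpression could outrun mitochondrial import or cluster assembly. However, iron-sulfur assembly continues on glucose, and the wells receive 10 µM of cluster-loaded protein, so these affect yield. Tet-off expression needs no doxycycline. BY4741 has known mitochondrial weaknesses, and CEN.PK offers no clear gain over a strain that already grows well.

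What does travel into the well is the tag. Its identity is unstated, but polyhistidine binds copper, and at 10 µM it could compete with the additives or change how copper reaches the cluster. That might compress or reorder the ranking, and switching hosts would not help.

Then I consider the other ingredients. Nitrate is essentially inert here. Ascorbate is too weak a reductant to bleach much of this low-potential ferredoxin directly, and it supplies the cuprous copper that attacks clusters. In air, though, copper and ascorbate also generate peroxide, and chelators can speed or slow that cycling within thirty minutes. That is still copper-dependent damage, although it makes the ranking specific to the oxygen conditions used. Colored copper complexes could overlap the cluster absorbance, but the matched blanks account for those.

I would stay with W303, and I am highly confident that host choice will not determine whether protection shows up. My one precaution is to cleave and remove the tag if it binds metals. I expect effective additives to slow cluster loss consistently across the three batches.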